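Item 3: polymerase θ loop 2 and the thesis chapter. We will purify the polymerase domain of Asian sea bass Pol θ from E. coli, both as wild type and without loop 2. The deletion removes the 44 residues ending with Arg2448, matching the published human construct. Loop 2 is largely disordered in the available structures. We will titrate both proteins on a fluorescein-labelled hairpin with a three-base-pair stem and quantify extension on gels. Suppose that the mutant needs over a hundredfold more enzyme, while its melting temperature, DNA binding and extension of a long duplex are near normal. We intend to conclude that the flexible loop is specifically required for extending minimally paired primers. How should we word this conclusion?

Let's start with what leaves the protein when we make the construct. We call it a loop deletion, but it removes 44 particular residues and joins their neighbours. A loop that is largely disordered can still have ordered ends, and the last residue we remove is an arginine. Matching the human boundaries makes the constructs comparable without showing that either removes only flexible sequence.

Through purification, our worries would be misfolding or a low active fraction. Near-normal melting and long-duplex extension make either a poor explanation for a hundredfold defect. Once we add the hairpin, its three-base-pair stem may spend much of its time open, but both proteins meet the same substrate, and stabilising that fleeting primer is part of the activity we want to measure. The fluorescein and the gel are also shared, and unextended material remains visible, so selective loss during readout is unlikely.

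The harder step is holding that primer end in position for catalysis. Pol θ grips the primer backbone with basic residues, and an arginine where loop 2 rejoins the ordered core is well placed to be one of them. A long duplex could tolerate losing such a contact because base pairing and other contacts hold it steady, whereas three base pairs might not. Overall DNA binding could remain normal too, since it does not report whether the 3′ end is correctly seated.

Losing Arg2448 alone could therefore produce our entire pattern, including the reassuring controls. We have not shown that it does, but this deletion cannot separate it from the flexible residues. A deletion that keeps the arginine and its ordered neighbours would.

We should write: “Deleting residues 2405–2448, comprising loop 2 and including Arg2448, selectively impairs extension of a minimally paired hairpin. The defect may reflect loss of an Arg2448 primer contact rather than the flexible segment.” We can be confident of the selective defect, but the arginine is a serious, unproven risk. We credit the flexible loop only if a deletion sparing Arg2448 and its ordered neighbours is similarly impaired.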